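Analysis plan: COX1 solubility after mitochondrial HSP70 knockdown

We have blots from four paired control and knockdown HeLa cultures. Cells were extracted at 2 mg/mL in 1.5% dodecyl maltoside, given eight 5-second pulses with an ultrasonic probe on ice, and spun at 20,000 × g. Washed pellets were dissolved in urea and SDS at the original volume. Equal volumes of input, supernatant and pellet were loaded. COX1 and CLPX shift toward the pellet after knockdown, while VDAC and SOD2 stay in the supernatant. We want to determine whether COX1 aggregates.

A membrane protein reaches the pellet when it belongs to a resistant aggregate, but also when mild detergent leaves it in loose clumps or partly extracted membranes. Where detergent is the only treatment before the spin, these sources are confounded, and a sonicated comparison is needed. Our lysates were already sonicated in detergent before centrifugation. Extraction of VDAC and SOD2, with CLPX retained in the knockdown pellet, indicates that the treatment was suitable. We will therefore analyze the existing blots as usual.

1. We will measure unsaturated bands and subtract local background.
2. We will calculate the insoluble share of COX1 as pellet/(pellet + supernatant), checking that the two fractions add up to the input.
3. We will subtract each control share from its paired knockdown share and report the mean difference with a confidence interval.
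4. We will report total COX1 separately, since its abundance may also change.

A reproducible rise in the insoluble share will be read as support for aggregation. No further extraction is required.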